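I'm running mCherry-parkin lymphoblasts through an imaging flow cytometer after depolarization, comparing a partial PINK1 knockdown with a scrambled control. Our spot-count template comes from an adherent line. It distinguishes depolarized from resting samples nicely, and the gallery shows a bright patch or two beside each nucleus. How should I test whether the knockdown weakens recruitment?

Reanalyze the saved images for brightness and area. A patch can lose much of its parkin and still count as one, so a template that separates your controls may miss partial inhibition.

Confirm the pattern in scrambled controls and build a mask that includes whole patches. For each cell, measure summed patch area and mean patch intensity divided by mean intensity in the remaining cytoplasm. Compare these across independent experiments. Report patch-free cells too, with zero area and no ratio. This advice rests on limited microscopy evidence, so check that milder depolarization gives intermediate values.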